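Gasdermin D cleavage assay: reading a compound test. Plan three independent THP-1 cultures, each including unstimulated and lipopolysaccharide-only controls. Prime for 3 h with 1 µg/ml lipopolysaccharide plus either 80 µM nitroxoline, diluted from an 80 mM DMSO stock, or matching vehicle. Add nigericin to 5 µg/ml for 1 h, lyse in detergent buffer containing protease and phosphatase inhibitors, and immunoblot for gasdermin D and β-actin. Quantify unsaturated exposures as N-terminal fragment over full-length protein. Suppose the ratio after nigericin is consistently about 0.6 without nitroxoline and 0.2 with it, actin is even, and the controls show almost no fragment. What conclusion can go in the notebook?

The nitroxoline arrives in DMSO, which can itself dampen NLRP3 inflammasome activation, so the solvent concentration is worth working out. Diluting an 80 mM stock to 80 µM is a 1,000-fold dilution and gives 0.1% DMSO. Appreciable suppression generally needs concentrations around a percent or more. More decisively, the comparison wells receive matching vehicle, so any solvent effect is already included in the ratio of 0.6. DMSO cannot account for the fall to 0.2.

The remaining observations support a straightforward reading. The near absence of fragment in unstimulated and lipopolysaccharide-only cells shows that cleavage depends on nigericin, and the clear fragment with vehicle shows that the assay worked. Actin is even, the exposures are unsaturated, and comparing fragment with full-length protein in the same lane further protects against loading differences. The change is also consistent across three independent cultures.

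The ratio falls to about one third of the vehicle value, a reduction of roughly 67%. That figure describes the fragment-to-full-length ratio and should be labelled as such, since it is not the percentage of total protein cleaved. Because the compound was present from the start of priming, the result covers the combined priming and activation sequence without identifying the step affected.

Conclusion for the notebook: In lipopolysaccharide-primed THP-1 cells, 80 µM nitroxoline reduced nigericin-induced gasdermin D cleavage, lowering the ratio of N-terminal fragment to full-length protein from about 0.6 to about 0.2 relative to matched 0.1% DMSO in three independent cultures. This is consistent with inhibition of the NLRP3–caspase-1 pathway at or upstream of gasdermin D cleavage.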